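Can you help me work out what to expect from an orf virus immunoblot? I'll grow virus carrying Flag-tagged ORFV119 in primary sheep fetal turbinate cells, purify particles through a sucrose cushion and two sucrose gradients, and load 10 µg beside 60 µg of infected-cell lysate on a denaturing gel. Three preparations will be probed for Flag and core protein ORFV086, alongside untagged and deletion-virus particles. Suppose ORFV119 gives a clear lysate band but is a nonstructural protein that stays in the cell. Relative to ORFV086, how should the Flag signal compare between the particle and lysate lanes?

The comparison depends on what purification does to each protein. ORFV086 is packaged in the core, so it should be much more concentrated per microgram in particles than in lysate, which is mostly host protein. A protein that stays in the cell should be depleted along with that host material. Taking Flag relative to ORFV086 within each lane cancels the sixfold loading difference, provided neither signal is saturated.

The main worry is that membranes or aggregates could carry ORFV119 into the virus band. Your untagged and deletion particles check antibody specificity but would not reveal this. To give equal ratios, however, ORFV119 would have to survive a cushion and two gradients as efficiently as the core protein itself. As a rough illustration, if viral cores are enriched tenfold and cellular material makes up a tenth of the preparation, the ratio falls about a hundredfold. Trace carryover is plausible, but nothing here suggests the selective co-purification needed to erase that difference.

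ORFV086 is also cleaved during maturation, so its band pattern may differ between lanes. Count the precursor and the products your antibody recognises, and this should not obscure the comparison.

You should expect a much lower Flag-to-ORFV086 ratio in particles than in lysate across all three preparations. The lysate should show both proteins, while tagged particles should show strong ORFV086 with little or no Flag, much like the untagged and deletion particles. A faint Flag band on a long exposure would still fit a nonstructural protein.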